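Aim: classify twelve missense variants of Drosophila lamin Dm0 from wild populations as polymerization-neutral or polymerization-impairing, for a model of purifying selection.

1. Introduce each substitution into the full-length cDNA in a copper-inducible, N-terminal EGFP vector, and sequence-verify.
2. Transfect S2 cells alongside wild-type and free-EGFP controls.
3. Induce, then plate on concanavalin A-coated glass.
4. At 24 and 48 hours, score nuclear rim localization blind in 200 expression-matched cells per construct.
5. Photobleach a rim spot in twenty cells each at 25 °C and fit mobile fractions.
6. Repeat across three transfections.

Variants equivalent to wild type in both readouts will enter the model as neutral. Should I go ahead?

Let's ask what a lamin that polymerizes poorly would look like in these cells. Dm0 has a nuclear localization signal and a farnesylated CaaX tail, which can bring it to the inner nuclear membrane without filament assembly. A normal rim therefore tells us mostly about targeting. Does a low mobile fraction tell us more? Only if polymerization is the sole thing keeping the protein still. Dm0 is a B-type lamin and keeps its farnesyl group, so every variant stays tethered to the membrane, crowded against the lamina and its binding partners. Contacts too weak to hold a soluble protein may be enough there. A poorly polymerizing variant could therefore recover as little as wild type, and both readouts would pass it for the same reason. Blind scoring, expression matching and three transfections would just reproduce that error, feeding impaired variants into the model as neutral.

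We can't predict how many of the twelve would be affected, but we can take away the tether. Endogenous Dm0 may still lend some support, yet depleting it would leave this problem untouched.

So before classifying anything, we should build each variant and wild type with the CaaX cysteine replaced by serine, and run them beside the intact versions. We compare each variant with wild type of the same background, bleaching like compartments, since losing the anchor itself shifts localization. A difference that appears only without farnesylation suggests a concealed defect and keeps that variant out of the neutral class.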